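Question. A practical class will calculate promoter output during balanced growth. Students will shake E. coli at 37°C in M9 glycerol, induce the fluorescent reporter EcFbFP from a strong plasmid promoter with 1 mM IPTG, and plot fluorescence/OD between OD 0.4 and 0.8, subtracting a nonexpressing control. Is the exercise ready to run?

Model answer. The exercise treats abundance as a rate, yet abundance also depends on how long each molecule lasts. In fly chromosomes, the histone H3.3, a usual sign of rapid replacement, peaks at some sites where replacement is slow, possibly because it lingers there. Here the error runs the other way: reporter loss would persuade students that a steady promoter is fading.

The exercise therefore needs revising. Strongly expressed EcFbFP, like PpFbFP, gives declining fluorescence/OD in minimal medium, particularly with glycerol, owing partly to degradation and perhaps to insufficient flavin. Substitute iLOV, include a YFP strain with the same promoter and vector under identical conditions, and have students accept only trends that appear in both.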